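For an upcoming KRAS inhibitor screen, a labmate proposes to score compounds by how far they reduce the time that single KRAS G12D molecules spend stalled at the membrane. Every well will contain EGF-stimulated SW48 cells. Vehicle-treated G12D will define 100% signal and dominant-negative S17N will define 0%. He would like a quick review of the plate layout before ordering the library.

The 0% wells need testing first. Under these conditions S17N stalls more than oncogenic or wild-type KRAS, despite being inactive. My own view is that it lingers on SOS1, an activator that is often stalled itself. With the floor above the ceiling, his scale would run backward, and a good inhibitor would score over 100%.

Different labs get different answers here, so he should run one pilot plate. It needs S17N, wild-type and G12D at comparable expression, with about 20 serum-starved cells of each imaged before and 3.5 minutes after 10 nM EGF. The key question is whether S17N's stalled fraction clearly exceeds that of unstimulated wild-type.

Since all screening wells receive EGF, receptor-blocked wild-type is a practical substitute, with little activity and little stalling. It requires 100 nM cetuximab from 12 hours before imaging onward, plus 1 hour without serum.

If the pilot shows that excess, he should put receptor-blocked wild-type in the 0% wells, keep G12D at 100%, and validate both ends by KRAS-GTP pull-down before screening.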